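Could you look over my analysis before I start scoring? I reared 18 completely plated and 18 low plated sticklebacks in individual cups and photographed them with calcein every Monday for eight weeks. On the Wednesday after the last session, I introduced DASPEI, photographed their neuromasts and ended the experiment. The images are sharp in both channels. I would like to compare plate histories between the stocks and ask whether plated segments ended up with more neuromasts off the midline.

You can analyse all 36 fish as you intend. The concern in experiments like this arises when the same stickleback receives DASPEI repeatedly, which reportedly makes later labelling unreliable and could make neuromasts seem absent. Your fish met DASPEI only on that final Wednesday. Calcein was the only dye repeated, and it can be used weekly for about two months and then combined with DASPEI. You need no separate cohort.

Build each fish's plate history from the Monday photographs, counting any calcified sliver. In the final images, classify each segment's neuromasts as absent, confined to the midline or off it. Locate that line from the plate ridge or neighbouring neuromasts. Then tabulate pattern against plate presence for each fish, and compare the stocks at equivalent body positions. This describes the final association, without dating the neuromasts or showing cause.

Reports on restaining are sparse and vary among labs. If you later want weekly neuromast images, first test that entire schedule against stage-matched siblings receiving their first DASPEI bath.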